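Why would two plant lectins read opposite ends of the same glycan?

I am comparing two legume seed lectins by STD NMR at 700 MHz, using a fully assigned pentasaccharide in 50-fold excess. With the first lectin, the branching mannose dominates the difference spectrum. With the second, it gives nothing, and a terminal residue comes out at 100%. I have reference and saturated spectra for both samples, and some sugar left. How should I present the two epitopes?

First find out whether that mannose is still visible with the second lectin. Exchange between free and bound states can broaden a contacting proton until it gives no STD, even at your excess. Normalization then hands 100% to whichever survivor is strongest.

Record the sugar alone in the same buffer, at the same field and temperature. Overlay it on each lectin's off-resonance spectrum, acquired without a relaxation filter, and compare the width and height of every assigned signal. Anything already broad in the free sugar is undetermined.

If a lectin causes no marked selective broadening, calculate (I_off − I_on)/I_off and normalize as usual. If it severely broadens particular protons, drop its percentage map. Mark those protons as probably involved, with unmeasurable STD, and separately mark the sharp ones with clear STD. A broadened mannose alongside a responding terminal residue suggests that both participate, so you could only compare the lectins qualitatively.

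Broadening is indirect evidence and gives no distances. Test it by adding a competing sugar, which should sharpen the affected lines.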